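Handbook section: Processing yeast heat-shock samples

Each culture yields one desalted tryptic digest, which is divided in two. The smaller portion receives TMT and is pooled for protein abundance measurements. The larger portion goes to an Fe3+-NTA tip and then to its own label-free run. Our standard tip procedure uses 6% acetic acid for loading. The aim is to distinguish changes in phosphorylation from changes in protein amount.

1. Take the larger portion. Milder loading is needed when phosphopeptides reach the resin bearing TMT, because they can then escape capture. Here, only the protein abundance portion is tagged.
2. Equilibrate and load in 6% acetic acid at the standard input, since recovery established with untagged peptides still applies.
3. Wash, elute and desalt by the standard procedure. Treat all tips alike, because handling differences enter label-free intensities directly.
4. Divide each site's fold change by its protein's fold change, so that altered abundance is not mistaken for altered phosphorylation.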